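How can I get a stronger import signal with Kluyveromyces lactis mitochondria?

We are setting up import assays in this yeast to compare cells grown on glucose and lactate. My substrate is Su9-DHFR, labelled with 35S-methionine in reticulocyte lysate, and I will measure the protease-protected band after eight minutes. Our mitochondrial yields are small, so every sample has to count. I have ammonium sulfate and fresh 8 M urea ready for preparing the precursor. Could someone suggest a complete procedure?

Add the translation straight to your mitochondria, and skip the precipitation and urea. Unfolding DHFR sounds helpful, but this treatment can lower import with strong presequences such as Su9 and Oxa1. It probably removes targeting factors that the presequence recruits from the lysate, although that explanation is less established for Su9.

These conditions come from baker's yeast, so treat them as a starting point.

1. Leave the precursor in undiluted lysate until you need it. Diluted precursor can aggregate within minutes when no mitochondria are present.
2. Warm about 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Avoid protease pretreatment, because the receptor Tom70 should be intact.
3. Add the lysate last, at 1% by volume, and mix at once. For more signal, titrate lysate and mitochondria until import plateaus.
4. After eight minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
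5. Digest with 100 µg/ml proteinase K for 30 minutes on ice. Stop the protease with PMSF, pellet the mitochondria and run them on a gel beside a known fraction of the input.
6. Include a sample without membrane potential, because folded DHFR can survive digestion outside mitochondria.
7. Calculate efficiency as (protected mature signal / total input precursor signal) × (methionines in precursor / methionines in mature protein).

Since your species may behave differently, split one translation before the main experiment. Keep half untreated, precipitate and denature the other half, and import equivalent portions at your intended time and temperature. Adopt urea only if it gives more absolute protected signal, a measure that also counts material lost during precipitation.

If import stays poor, spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet.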